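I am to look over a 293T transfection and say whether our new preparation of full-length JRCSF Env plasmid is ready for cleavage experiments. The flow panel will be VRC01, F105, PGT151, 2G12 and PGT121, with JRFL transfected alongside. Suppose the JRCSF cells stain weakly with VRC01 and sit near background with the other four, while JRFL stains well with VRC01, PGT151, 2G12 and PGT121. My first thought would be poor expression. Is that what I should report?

I need to remember when weak VRC01 staining misleads. On transfected 293T cells, JRCSF can be plentiful and behave as efficiently cleaved while barely staining with VRC01 or b12, even though they neutralize its pseudovirus. In that case, antibodies outside the CD4 binding site still stain well, and I would judge PGT151 and F105 separately against one of them.

Here, though, 2G12 and PGT121 would also be near background. JRCSF carries both epitopes, so I can't blame a poor choice of marker. Good staining of JRFL would show that those antibodies and the detection step work. The ordinary reading is therefore right, and there is little Env on the surface of these cells.

I gain nothing by dividing PGT151 or F105 by a marker that is itself at background, and I can't assess cleavage with so little protein displayed. I'll report poor surface expression in this transfection, check the plasmid preparation, and transfect again beside JRFL.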